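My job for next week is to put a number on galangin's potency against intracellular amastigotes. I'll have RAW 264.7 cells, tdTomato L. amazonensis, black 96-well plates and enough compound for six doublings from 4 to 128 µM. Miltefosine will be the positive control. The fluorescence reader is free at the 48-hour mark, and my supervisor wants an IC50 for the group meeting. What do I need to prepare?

I need chamber slides and Diff-Quik. In these cells galangin raises the reader's background from roughly 30 µM, though I must locate the onset with our filters. That puts about half my series at risk, and the hidden dose response could make an active compound look useless. A good miltefosine curve won't clear galangin. Washing and blank subtraction don't remove the background either, going by the little evidence there is.

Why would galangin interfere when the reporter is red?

The cause hasn't been established. Its own green fluorescence may leak into the red channel, but that is only a possibility. The background appears whatever the explanation.

So I'll count amastigotes in 200–500 stained macrophages per culture, untreated controls included. Percent infected multiplied by amastigotes per infected cell gives my index, and I'll fit 100 × (1 − treated index/control index) by nonlinear regression. I also need 48-hour toxicity data, because galangin hurts macrophages near its IC50.

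Uninfected wells with galangin or vehicle, handled like the rest, will show which fluorescence readings to discard. The meeting gets the IC50 from counts.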